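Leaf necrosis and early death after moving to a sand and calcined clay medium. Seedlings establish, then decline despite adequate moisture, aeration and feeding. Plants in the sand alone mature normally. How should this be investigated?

Suspect the particular calcined clay first, since one product can supply water well yet kill plants while another grows them normally. The mechanism needs testing. Some batches release toxic amounts of manganese, especially at low pH. Excess boron or salts come next, followed by the clay binding nutrients such as phosphorus.

Compare the pH and EC of leachate from both media, and send affected and healthy leaves of the same age for mineral analysis, including manganese, boron and sodium. Brown speckling suggests manganese, while scorched margins suggest boron or salts. Meanwhile, grow five pots each in sand alone and in mixes containing untreated, leached, feed-soaked or differently sourced clay.

Recovery after leaching indicates a soluble contaminant, whereas recovery only after soaking in feed indicates nutrient binding. High manganese calls for a pH near 6.5 or a different clay, as washing may not suffice. Keep growing in sand until a new or treated clay has carried test plants to maturity.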